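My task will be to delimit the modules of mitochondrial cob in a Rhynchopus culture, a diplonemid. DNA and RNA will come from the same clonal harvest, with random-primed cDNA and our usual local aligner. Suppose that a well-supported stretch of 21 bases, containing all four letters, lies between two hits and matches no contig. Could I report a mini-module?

Strain differences would be most people's first thought, but a single clonal harvest excludes them.

What bothers me is inferring absence with a detector that needs its target unchanged. Modified material simply drops out of view. Plant cells do this to phenolics by adding sugars, after which an assay for the parent compound misses what they have stored.

My aligner could be equally blind to modified RNA. Diplonemid modules often end in dense A-to-I and C-to-U editing, so I might be cutting off an ordinary module's end and naming it as new.

I couldn't report one yet, then. First I'd pull about 30 bases of adjoining genomic flank from each neighbour, in transcript orientation, and extend ungapped, allowing only A-to-G and C-to-T changes from genome to cDNA. If that covers the stretch, I'll enlarge the modules concerned and annotate the edits. Failing that, it remains unassigned pending a similarly permissive search of contigs and raw reads.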